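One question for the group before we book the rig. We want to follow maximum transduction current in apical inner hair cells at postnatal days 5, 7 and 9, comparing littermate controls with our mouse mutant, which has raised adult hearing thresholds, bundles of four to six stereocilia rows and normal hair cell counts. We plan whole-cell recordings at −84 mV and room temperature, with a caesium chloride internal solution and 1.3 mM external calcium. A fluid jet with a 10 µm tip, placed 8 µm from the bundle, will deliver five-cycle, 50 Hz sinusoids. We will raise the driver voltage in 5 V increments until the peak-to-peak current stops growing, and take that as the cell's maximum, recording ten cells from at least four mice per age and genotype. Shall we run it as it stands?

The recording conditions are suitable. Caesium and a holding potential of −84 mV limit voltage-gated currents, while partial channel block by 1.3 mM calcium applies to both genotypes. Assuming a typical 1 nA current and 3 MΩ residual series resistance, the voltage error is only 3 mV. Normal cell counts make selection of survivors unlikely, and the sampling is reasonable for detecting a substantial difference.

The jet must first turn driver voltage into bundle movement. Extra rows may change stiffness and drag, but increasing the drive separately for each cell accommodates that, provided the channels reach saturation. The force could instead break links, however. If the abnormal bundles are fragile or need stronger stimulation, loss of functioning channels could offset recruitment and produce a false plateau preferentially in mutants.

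What would distinguish that plateau from true saturation? More voltage would add to the suspected damage. Less would protect the bundle but might leave channels shut. Repeating a small stimulus would reveal lost current, yet say nothing about channels that never opened. Even equal currents in the two genotypes would be inconclusive, since functional extra rows might have supplied more. The experiment needs a second way of recruiting channels at an unchanged sinusoid amplitude.

No argument from the stated facts identifies which stimulus will do that safely. The remedy is an empirical one, with limited support across mutants: an excitatory offset step can bring out extra current from bundles whose rows would separate under a larger oscillation.

The plan should therefore not run as it stands. At each age and in both genotypes, hold the sinusoid below the drive that disturbs the rows, and record matching bursts before and after a step towards the tallest row. A 100 ms step at about a quarter of the peak drive is a starting point to adjust in pilot cells. Finish with a repeated submaximal stimulus to confirm that transduction survived. Report the largest reproducible current alongside the ratio of second to first response. Ratios above one indicate incomplete recruitment, while ratios near one with flattened peaks support saturation.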